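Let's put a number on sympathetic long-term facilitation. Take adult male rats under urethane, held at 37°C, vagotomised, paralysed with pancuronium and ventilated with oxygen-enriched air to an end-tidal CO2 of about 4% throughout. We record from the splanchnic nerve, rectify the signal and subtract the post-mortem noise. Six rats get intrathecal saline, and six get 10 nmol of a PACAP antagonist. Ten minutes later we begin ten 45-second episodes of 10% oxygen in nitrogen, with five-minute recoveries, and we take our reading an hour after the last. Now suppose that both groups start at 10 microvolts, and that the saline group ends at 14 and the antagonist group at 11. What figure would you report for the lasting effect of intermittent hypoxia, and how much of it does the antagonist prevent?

I start with the arithmetic: saline rats rise by 4 microvolts from 10, and antagonist rats by 1. If that misled me, what could the saline comparison have missed?

Both groups receive hypoxia, so a shared upward drift would be hidden. Accumulating CO2 or acidosis could drive one. A drift of 1 microvolt would make the true facilitation 30% and the block complete. However, ventilation is controlled and end-tidal CO2 stays near 4%, so appreciable hypercapnia would require a growing gap between arterial and expired CO2. That, or substantial metabolic acidosis, is unlikely over about two hours in warm, well-oxygenated rats given only seven and a half minutes of hypoxia. Urethane also gives long, steady anaesthesia. Blood gases and sham-exposed rats would check for drift, but I have no grounds to subtract any.

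Could the antagonist simply lower resting activity, leaving facilitation intact? It would have to reduce activity by about 21%, turning 14 into 11, and still be doing so two hours after injection. Resting sympathetic drive depends mainly on glutamate, so I think that unlikely, and such a fall would probably begin to show in the ten minutes before hypoxia.

I would report long-term facilitation of 40% above baseline, or 4 microvolts, at one hour, compared with 10% after the antagonist. The antagonist therefore prevents 30 percentage points, or about 75% of the effect.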